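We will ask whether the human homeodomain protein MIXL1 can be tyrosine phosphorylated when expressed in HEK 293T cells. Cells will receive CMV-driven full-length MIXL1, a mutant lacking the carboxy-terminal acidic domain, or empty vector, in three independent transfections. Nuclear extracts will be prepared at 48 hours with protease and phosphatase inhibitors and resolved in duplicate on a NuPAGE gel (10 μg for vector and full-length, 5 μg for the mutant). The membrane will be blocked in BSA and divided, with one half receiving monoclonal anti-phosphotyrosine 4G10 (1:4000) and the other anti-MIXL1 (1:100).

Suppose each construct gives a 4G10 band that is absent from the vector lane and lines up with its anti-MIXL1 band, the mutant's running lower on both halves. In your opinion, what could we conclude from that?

The 4G10 antibody recognises phosphotyrosine largely regardless of the surrounding sequence, so the identity of a reactive band comes from the controls. Here, absence from the vector lane ties the band to MIXL1 expression, and alignment with anti-MIXL1 matches its size. The deletion is especially informative, because an endogenous phosphoprotein induced by transfection would not run lower when MIXL1 is shortened.

Could 4G10 simply be sticking to abundant MIXL1? That would require a heavy protein load or unusual cross-reactivity. Only 5–10 μg of total extract is loaded, of which MIXL1 is a small fraction, and the monoclonal is dilute and used on a BSA-blocked membrane. Abundant nuclear proteins in the vector lane offer similar opportunities for general sticking, so this is an unlikely explanation.

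You could reasonably conclude that MIXL1 can be tyrosine phosphorylated when expressed in HEK 293T cells. The carboxy-terminal acidic domain is not required for this, and at least one phosphorylated tyrosine lies in the portion that the mutant retains.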